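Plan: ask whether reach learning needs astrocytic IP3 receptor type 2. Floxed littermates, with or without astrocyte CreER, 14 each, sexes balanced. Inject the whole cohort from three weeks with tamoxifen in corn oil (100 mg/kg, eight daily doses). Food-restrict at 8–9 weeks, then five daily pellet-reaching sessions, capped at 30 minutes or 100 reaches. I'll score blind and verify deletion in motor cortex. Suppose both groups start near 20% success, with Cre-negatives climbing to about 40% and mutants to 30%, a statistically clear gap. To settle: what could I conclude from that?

Tamoxifen at three weeks reaches a brain and body that are still maturing, and lasting effects on growth or behaviour are plausible. However, both genotypes receive the same course, followed by roughly four to five weeks of washout. To create the gap, the drug would have to affect Cre-positive mice selectively, enough to halve their improvement while sparing their starting performance. A general drug effect cannot do that, although it could shift both learning curves.

The CreER allele is less well controlled, because only mutants carry it. Activated Cre can stress cells, and a knock-in driver can disrupt its host gene. A learning deficit this large from the driver alone is less likely than an effect of losing a major route of astrocytic calcium release, especially in healthy mice with normal baselines. Tamoxifen-treated CreER mice without floxed alleles would settle the point.

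The session cap could also matter if mutants were less motivated and timed out with substantially fewer reaches, since they would then have practised less. Nothing given suggests this, and the recorded attempt counts and body weights will show it directly.

With deletion confirmed and practice comparable, the result would support the conclusion that astrocytic IP3 receptor type 2 is needed for normal improvement in reaching over five days. Mutants gain about 10 percentage points against 20, so learning is impaired but persists. Because deletion begins in juveniles and extends beyond motor cortex, the result would not locate the requirement there, or separate a role during training from one in late circuit maturation.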